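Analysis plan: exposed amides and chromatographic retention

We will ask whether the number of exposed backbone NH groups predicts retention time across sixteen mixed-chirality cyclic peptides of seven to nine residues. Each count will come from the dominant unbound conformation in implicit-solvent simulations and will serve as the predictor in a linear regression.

A wrong backbone can corrupt the count, and matching repeats will not exclude one. In such simulations, repeats agree better than different protocols do, sometimes on a non-native structure. Each peptide will therefore receive four protocols: replica exchange and simulated tempering, each under Amber96 and Amber14SB. After discarding the initial 10%, we will combine equal numbers of 300 K frames, align them, and apply HDBSCAN to backbone principal components covering 80% of the variance. This dilutes protocol-specific errors and gives near-native structures for most peptides. We will count exposed amides on the largest cluster's centroid.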